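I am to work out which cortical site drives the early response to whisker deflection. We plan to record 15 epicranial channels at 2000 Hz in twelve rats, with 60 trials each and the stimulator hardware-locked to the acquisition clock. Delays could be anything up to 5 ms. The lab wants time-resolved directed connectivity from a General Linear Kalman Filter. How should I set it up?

Trigger jitter is the obvious worry with repeated trials, but the shared clock disposes of it. What holds my attention is how much the model must estimate at each instant. Covering 5 ms takes ten lags, and with 15 channels that makes 2,250 coefficients, all free to drift.

An estimator that revises so many numbers quickly will bend them to chance fluctuations. It can describe the recordings beautifully while the individual numbers mean very little. Averaging separate estimates tames this, because their accidents differ while the real structure recurs.

Here the quick option would be one filter fitted jointly to all 60 trials. I am tempted by its efficiency, but at this rate, with customary adaptation constants near 0.02, false connections would give bystander sites outflow and erode the true driver's lead. I could report that no site dominates, and the fit statistics would never warn me. Changing the order alone would not rescue it.

So I will fit each trial separately, at order ten, starting both constants at 0.02. I will calculate squared partial directed coherence for each epoch, and only then average over trials and our frequency band. Peaks will come somewhat late, which I can accept when the question is which site leads. Joint fitting would need downsampling, risking brief interactions, or the less tested use of constants near 0.001.

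For validation, I expect contralateral barrel cortex to lead. I will subtract the runner-up's summed outflow from its own at its peak, bootstrap across rats, and see whether the 95% interval stays above zero at neighbouring orders and constants.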